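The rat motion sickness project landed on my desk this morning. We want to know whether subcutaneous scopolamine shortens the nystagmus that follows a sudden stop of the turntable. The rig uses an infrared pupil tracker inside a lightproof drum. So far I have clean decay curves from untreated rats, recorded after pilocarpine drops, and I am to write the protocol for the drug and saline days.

Those clean curves came from irises with working muscarinic receptors. On drug days, scopolamine will be sitting on the receptors that pilocarpine has to reach, so I should expect wide pupils and lost tracking. Adding more pilocarpine just continues that competition while increasing systemic exposure.

I need to ease the opposing muscle as well. The dilator is driven by noradrenaline, whose release brimonidine reduces. My protocol will specify brimonidine 0.2%/timolol 0.5% at injection, followed five minutes later by pilocarpine, with the excess blotted each time. Saline days get exactly the same drops. That also means collecting new baselines, since the existing curves used a different preparation.

The support for this is practical experience in mice, so neither the benefit nor my timing is established for rats. I will first find the lowest dose that keeps a scopolamine-treated rat trackable in the drum. Brimonidine can sedate and timolol can slow the heart, so I will watch alertness, temperature and pulse, and compare saline rats' nystagmus with and without the added product.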